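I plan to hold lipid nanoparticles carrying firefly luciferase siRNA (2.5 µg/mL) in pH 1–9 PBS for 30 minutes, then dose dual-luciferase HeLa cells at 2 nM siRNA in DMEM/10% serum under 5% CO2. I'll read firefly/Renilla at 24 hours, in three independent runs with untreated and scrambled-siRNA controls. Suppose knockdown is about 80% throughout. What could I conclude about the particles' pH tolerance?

It helps to follow a particle through your procedure. Assuming a usual ionizable lipid, it becomes strongly positive within moments of entering acid, which tends to keep the siRNA bound. At pH 9 the lipid is largely neutral, much as at pH 7.4. Thirty minutes is short for extensive ester hydrolysis or RNA cleavage at either extreme, although fusion or leakage could occur.

The particle is then diluted roughly 90-fold, since 2.5 µg/mL is about 180 nM siRNA. Even the pH 1 sample adds only about 1 mM acid to medium containing roughly 44 mM bicarbonate, so the cells experience essentially the same pH in every condition. The particle returns to neutrality, acquires serum proteins and is taken up over hours. Any reversible change in charge or structure will have disappeared by then, but lasting damage would carry through, and released siRNA would not enter the cells effectively. This makes it a fair test of surviving the exposure.

The other concern is that 2 nM might be near the top of the dose response, concealing some loss. As a rough illustration, with a 95% maximum and a half-maximal dose of 0.4 nM, losing half the active particles would lower knockdown from about 80% to 68%, which you should see. If 80% is itself the plateau, a severalfold loss could be hidden. That limits claims of identical potency, but would not overturn the finding that delivery survives.

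You could conclude that the particles remain functional after 30 minutes in PBS at pH 1–9, giving about 80% knockdown at 2 nM once returned to culture medium. This does not establish delivery at those pH values or resistance to digestive enzymes and bile. To claim that potency is unchanged, add a short dilution series comparing pH 1, 7.4 and 9.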